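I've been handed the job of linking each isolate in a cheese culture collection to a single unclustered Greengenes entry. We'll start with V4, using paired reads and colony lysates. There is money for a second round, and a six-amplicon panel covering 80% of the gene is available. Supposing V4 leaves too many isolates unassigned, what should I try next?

The tempting move is to read a larger part and expect the ties to vanish. But narrowing a shortlist is much easier than getting it down to one, because a single rival that agrees everywhere I look preserves the tie. Greengenes is full of such rivals, differing only in the fifth that the panel skips. I could spend the second round and still be unable to deliver most of the links.

Across that database, V4 makes about 21% of sequences unique, and six error-free regions only about 40%. Our isolates may fare differently, so before buying I'll run the panel in silico on the whole database and group entries that agree in every region. That will show how often each isolate's V4 candidates separate into single entries. I'll use the panel where they do, and elsewhere sequence the full gene or report the group.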